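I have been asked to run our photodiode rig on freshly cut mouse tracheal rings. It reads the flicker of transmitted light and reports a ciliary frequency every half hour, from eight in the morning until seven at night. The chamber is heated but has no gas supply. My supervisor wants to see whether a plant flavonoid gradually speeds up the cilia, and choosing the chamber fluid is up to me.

I would reach for saline, but the cilia would stop by afternoon, and with potassium alone they would still slow. I'll use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C, which sustains beating for twelve hours without added calcium, magnesium or buffer. Untreated rings should themselves speed up by roughly a third, mimicking the hoped-for effect, so I'll compare against same-mouse controls at matching times. Support for this recipe is limited, so I'll first check drift, flow, viability and pH over a full day.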